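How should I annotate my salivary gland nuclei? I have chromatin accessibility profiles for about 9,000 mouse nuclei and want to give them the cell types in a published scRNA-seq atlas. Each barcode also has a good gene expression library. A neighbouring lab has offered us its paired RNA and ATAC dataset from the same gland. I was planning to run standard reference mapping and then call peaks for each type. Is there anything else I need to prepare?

Your plan is fine. Extra preparation matters when cells have only ATAC data and must receive their labels through a paired dataset. In that case, pooling fragments into gene activity scores can lower error compared with peaks, probably because single-cell peak counts are so sparse.

Your nuclei have their own RNA measurements, so sparse peaks never enter the classification. Normalize that RNA, map it directly to the atlas, and check the labels against known markers. Then attach them to the ATAC profiles by barcode and call peaks. You do not need your neighbours' dataset.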